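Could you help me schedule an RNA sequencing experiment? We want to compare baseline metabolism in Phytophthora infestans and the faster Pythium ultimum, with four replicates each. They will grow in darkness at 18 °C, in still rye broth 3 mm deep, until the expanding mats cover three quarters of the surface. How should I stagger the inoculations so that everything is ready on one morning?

The calendar depends on your endpoint, which takes continued expansion as evidence that a fixed supply of food is still sufficient. Living tissue can give one healthy response while lacking the materials for another. Isolated mouse muscle stretched in a simple buffer, for example, switches on growth signals without detectably making more protein, possibly for want of nutrients that complete medium provides.

Your reassuring signal is the advancing edge. Mats keep gaining mass after free amino acids are exhausted, and at three-quarters coverage you should expect very little to remain. The genera respond differently to that shortage, so your supposed baseline could contain false differences and conceal real ones.

Build the schedule around the amino acids left in the broth. First sample each species from 10% to 80% coverage, filter, precipitate protein, and assay against uninoculated broth. Find when about half or more remains, probably near 20% coverage, and count backwards from your harvest morning to set each inoculation. Pythium can go from half to almost nothing in a day, whereas Phytophthora takes four or five, so start spare Pythium dishes at several times. Inoculum vigour shifts the timing, so assay broth from every harvested dish and sequence only those within a preset window.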